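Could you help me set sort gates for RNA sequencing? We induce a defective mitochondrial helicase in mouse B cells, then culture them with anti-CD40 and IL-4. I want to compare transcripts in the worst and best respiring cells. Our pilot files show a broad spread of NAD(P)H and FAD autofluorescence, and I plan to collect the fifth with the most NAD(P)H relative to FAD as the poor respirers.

Those gates could swap your labels. With chronically impaired mitochondrial DNA replication, B cells can miss the NAD(P)H gain of activation, leaving poor respirers with higher FAD/(NAD(P)H+FAD).

Before sorting, repeat the pilot with unstimulated and stimulated cells, both induced and uninduced. Equilibrate for 45–60 minutes in glucose-free and glucose-containing media, then follow NAD(P)H before and after roughly 10 µM oligomycin. Provisionally call high-ratio cells defective only if NAD(P)H sits near resting levels and barely rises. Reports of this reversal are mixed, so check oxygen consumption in trial-sorted fractions before sequencing.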